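# Testing starch synthase processivity on soluble maltooligosaccharides

Recombinant barley granule-bound starch synthase, in solution without polysaccharide, changes behavior with acceptor length, or degree of polymerization (DP). Activity is nearly constant from DP3 to DP7, then almost triples at DP8. Maltotriose products look distributive, meaning released after each addition, through DP6. DP7 then accumulates, and a shallow tail extends to about DP20.

Distributive elongation at the rates known through DP8 does not explain this pattern. The enzyme may become processive, retaining longer chains between additions, but that has not been shown. It could instead release them and extend those above DP8 much faster.

Quenching a short acceptor early misses the change. Assuming equal rates can exaggerate processivity: if products react r times faster than the acceptor, a distributive enzyme extends roughly rx/2 of them again at low fractional conversion x. If the DP8 jump reflects faster single additions, a DP7 acceptor would give about three times the equal-rate expectation. ADP release alone cannot distinguish this from retention.

Measure initial rates on each available length by coupled ADP detection, using 10 mM acceptor and 1 mM ADP-glucose at pH 8.5 and 37°C. A workable time course uses 1 mg/mL enzyme, 5 mM acceptor and 7.5 mM ADP-glucose. Sample before adding donor and at intervals, stop at 95°C for two minutes, label with 2-aminobenzamide and separate by liquid chromatography.

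- **With maltotriose,** continue until products pass DP7, sampling for up to 24 hours. This alone reveals the change.
- **With DP8,** a workable companion, start sampling within minutes, since the reaction essentially finishes within an hour. Look for a long tail while DP8 still exceeds DP9.
- **With late samples,** exclude those where chains shorter than the acceptor are increasing, which may reflect the reverse reaction.

Compare profiles at equal glucose incorporation with the distributive model dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c is concentration and k is the relative rate at length n. Vary the assumed rates for unmeasured lengths. A mismatch rejects that model without proving retention.

The distributive model suits barley soluble synthases I, IIa and IIIb, but is inconclusive for IV. The length switch is not established for other species, with amylopectin or inside granules.

To check processivity, sample DP8 reactions at several low conversions, subtract starting impurities, and extrapolate the fraction of products with multiple additions to zero conversion. If it stays clearly positive, report support for processivity. If it approaches zero, treat that length as distributive. Without this check, report any length dependence and leave the mechanism open.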